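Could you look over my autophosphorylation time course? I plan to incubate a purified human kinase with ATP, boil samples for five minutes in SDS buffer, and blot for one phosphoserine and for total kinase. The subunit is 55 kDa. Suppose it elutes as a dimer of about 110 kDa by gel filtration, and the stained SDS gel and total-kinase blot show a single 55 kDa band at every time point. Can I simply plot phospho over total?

An antibody on a blot meets a protein in whatever state survived the SDS gel. That matters when an oligomer stays together during the run. The SDS-resistant dimer of fly Fused, for example, hides its phosphorylated serine 482, and has to be isolated and dissociated before that site can be read.

In the case you describe, all of the kinase runs at 55 kDa. Gel filtration reports its state in native buffer, and your routine sample preparation has already separated the subunits. There is no oligomer band to misread, and ordinary blotting works for modifications on monomers.

Stop each time point in SDS buffer, boil as planned and load equal amounts, including a zero-time sample and a no-ATP control. Probe with both antibodies, keep the exposures within the linear range, and subtract local background. Then divide the phosphoserine signal by the total-kinase signal at 55 kDa and plot that against time, just as you proposed.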